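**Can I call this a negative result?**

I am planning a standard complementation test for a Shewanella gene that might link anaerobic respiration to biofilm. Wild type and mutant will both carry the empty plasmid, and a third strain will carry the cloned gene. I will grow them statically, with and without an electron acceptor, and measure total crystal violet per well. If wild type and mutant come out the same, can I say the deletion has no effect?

Most people would trust the matched vector controls and say yes. However, in one Shewanella algae strain in static culture, an empty vector raises baseline biofilm enough to hide a roughly twofold DMSO response in whole-well totals. Don't presume either way about your vector.

Run plasmid-free wild type and mutant alongside, with and without acceptor. Before dissolving the stain, inspect the bottom and the air–liquid ring separately, since a heavy ring probably swamps the bottom's response. If the plasmid-free pair differs, report a phenotype even when the vector pair matches.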